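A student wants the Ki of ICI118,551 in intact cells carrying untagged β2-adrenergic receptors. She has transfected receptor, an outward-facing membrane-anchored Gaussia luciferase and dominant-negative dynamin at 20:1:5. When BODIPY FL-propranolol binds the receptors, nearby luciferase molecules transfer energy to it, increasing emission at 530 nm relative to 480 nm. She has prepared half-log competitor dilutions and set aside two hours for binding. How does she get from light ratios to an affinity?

A quick Ki from a room-temperature plate would wrongly attribute every change in signal to occupancy. To see why, consider where the light comes from.

The luciferase is spread over the membrane, so transfer depends on the surface density of bound tracer. The net signal is roughly proportional to Nθ, where N is surface receptor density and θ is fractional tracer occupancy. For tracer concentration L and competitor concentration I,

θ = L/[L + Kd(1 + I/Ki)].

Dividing by the tracer-only signal gives

Y = (N/N₀)(θ/θ₀).

An ordinary competition fit assumes N = N₀, in which case Y can only fall. But N reflects both removal and delivery, and dominant-negative dynamin leaves delivery possible. Where little tracer has been displaced, an increase in N can push Y above 1.

Low concentrations of the inverse agonist ICI118,551 do consistently raise the signal after 2 hours at room temperature. Receptor delivery is an untested explanation, but incubating on ice, which suppresses membrane traffic, restores a normal curve. The procedure follows from this.

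1. Combine cells, 300 nM tracer and competitor in HEPES-buffered saline, including tracer-only, tracer-free and saturating-competitor wells.
2. **Keep them on ice for the full 2 hours.**
3. Add 5 µM native coelenterazine and read the 530/480 ratio, R, promptly and without washing.
4. Calculate Y = (R − R without tracer)/(R with tracer alone − R without tracer).
5. Look for reproducible values above 1 at low doses. Removing them or constraining the plateau cannot repair the model. If they occur on ice, test for optical interference in cells without transfected receptor.
6. Fit a monotonic decline to one site. Setting θ/θ₀ to one half gives Ki = IC50/(1 + L/Kd), with Kd also measured on ice.

These equations assume equilibrium. Because cold slows binding and can alter affinity, confirm that a longer incubation gives the same IC50, and report the temperature.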